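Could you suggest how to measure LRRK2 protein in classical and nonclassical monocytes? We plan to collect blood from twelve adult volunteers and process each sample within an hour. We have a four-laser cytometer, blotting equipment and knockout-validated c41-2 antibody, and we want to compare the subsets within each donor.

Deterioration in storage would be most people's concern, but processing within an hour takes care of that.

Your project resembles one with a known trap, in which a stain adequate for well-stocked cells makes poorly stocked ones look empty. For that to happen, the target must lie below the assay's detection limit. Wild-type mouse cells can be indistinguishable from knockouts by flow, probably because they contain so little Lrrk2: their cultured macrophages have about a fifth of the human amount. Mouse work therefore turns to BAC transgenics.

Your donors, however, are people, and human monocytes are the very cells in which ordinary intracellular flow resolves native LRRK2.

Go ahead with that. Stain for viability, CD14, CD16 and your usual lineage markers, then fix, permeabilize and add titrated, labelled c41-2. Use your routine background controls, and compare the subsets' background-corrected median fluorescence as paired values from each donor.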